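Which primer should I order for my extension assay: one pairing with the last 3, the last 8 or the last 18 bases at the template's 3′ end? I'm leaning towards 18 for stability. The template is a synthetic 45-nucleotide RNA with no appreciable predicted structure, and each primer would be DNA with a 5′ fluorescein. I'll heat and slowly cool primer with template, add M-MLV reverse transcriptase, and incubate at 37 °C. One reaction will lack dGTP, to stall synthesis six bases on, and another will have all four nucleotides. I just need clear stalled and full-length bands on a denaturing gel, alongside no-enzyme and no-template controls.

As the mixture cools, each primer has to find the RNA's 3′ end and remain there through the transfer to 37 °C. Three base pairs would have essentially no lasting occupancy. Eight could prime, particularly if GC-rich and captured by the enzyme, but the hybrid may be near or above its melting temperature. Eighteen should remain paired under ordinary reaction conditions, and the template has no appreciable structure to compete with it.

The reverse transcriptase then encounters a recessed DNA 3′ end with 27 template bases ahead. The longer hybrid gives it a good binding surface, while the fluorescein sits at the far end, away from the active site. If the enzyme retains RNase H activity, it can cut RNA within the hybrid, including while stalled. That is unlikely to defeat this assay, since extension over such a short distance is quick and the gel reports the labelled DNA, which survives cleavage of its template.

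Without dGTP, synthesis stops before the first template C. Taking the stated six-base stall as counted from this primer's end, the product is 24 nucleotides long. A prolonged incubation could allow some misincorporation and readthrough, but this would usually add faint bands above a dominant stall. With all four nucleotides, the product reaches 45 nucleotides, perhaps with a little untemplated addition that would not obscure its identity.

On heating in denaturing loading buffer, the labelled strands separate from the RNA. Species of 18, 24 and 45 nucleotides are readily resolved on a high-percentage urea polyacrylamide gel. The dye shifts their mobility, but all carry the same label. The no-enzyme lane locates unextended primer, and the no-template lane reveals any extension caused by the primer folding back or pairing with itself.

A shorter primer would therefore sacrifice reliable annealing for extra separation that the gel does not need. Order the 18-base primer and run the assay as planned.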